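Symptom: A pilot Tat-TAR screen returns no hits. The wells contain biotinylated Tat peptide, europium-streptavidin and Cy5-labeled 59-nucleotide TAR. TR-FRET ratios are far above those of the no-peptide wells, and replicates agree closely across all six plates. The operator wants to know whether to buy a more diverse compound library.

Calling these compounds inactive could discard real inhibitors. This format can produce a strong signal that persists when specific binding is blocked, and no-peptide wells cannot reveal that.

Diagnosis: Titrate unlabeled wild-type peptide or RNA into complete reactions and follow the 665/615 nm ratio. Separately, swap in Cy5-RNA lacking the bulge, or tagged peptide with its arginines replaced. A ratio that stays high indicates a largely nonspecific signal.

Remedy: Change to N-terminally FLAG-tagged peptide, europium anti-FLAG and a 5′-Cy5 hairpin of about 31 nucleotides. Shortening matters because full-length TAR can keep signaling without its bulge. Moving biotin onto the RNA is unlikely to help.

Verification: Expect dimmer wells. Both labeled mutants should now approach background, a tenfold excess of wild-type competitor should remove roughly two thirds of the signal, and unlabeled mutants should do little. Repeat the pilot once uninhibited and competitor wells give Z′ above 0.5.

Streptavidin clustering is an unproven explanation, and other buffers may behave differently, so run the diagnosis in your own.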